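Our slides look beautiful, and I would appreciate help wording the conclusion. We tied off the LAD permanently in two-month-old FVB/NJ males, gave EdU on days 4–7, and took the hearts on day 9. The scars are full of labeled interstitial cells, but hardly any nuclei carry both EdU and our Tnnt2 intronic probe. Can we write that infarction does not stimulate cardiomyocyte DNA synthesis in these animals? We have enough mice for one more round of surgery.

Injected EdU marks only cells that are copying DNA soon after a dose, so your slides describe days 4–7 alone. In this model, cardiomyocytes reach their peak around days 12–15, and first-week labeling catches roughly a tenth as much or less. Your interstitial signal confirms delivery, but you cannot yet conclude that the muscle fails to respond.

Use the remaining mice, including shams, for 200 µg EdU intraperitoneally daily on days 12–15, and harvest on day 17. Cut five sections at 500 µm intervals from the ligature and stain as before. Calculate 100 × double-positive nuclei / all probe-positive nuclei separately for the border and for surviving muscle within the infarct.

Even then, expect only about 0.5% and 2%, respectively. Count around 5,500 border and 1,300 infarct nuclei per heart for 20% counting error, and treat each mouse as one replicate. The peak is only approximately known, so if this round is also blank, test staggered four-day windows across three weeks. Describe any positives as DNA synthesis, because EdU cannot establish division.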